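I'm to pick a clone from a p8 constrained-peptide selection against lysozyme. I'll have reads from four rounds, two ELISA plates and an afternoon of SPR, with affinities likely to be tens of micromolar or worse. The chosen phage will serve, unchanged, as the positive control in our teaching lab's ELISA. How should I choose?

I'd be sorting weak candidates with tests that have a floor, below which a little activity and none look alike. That is how a standard reporter of Notch signalling misses faintly active stem cells in the fly gut. Here a clone could dominate the reads, really bind, and still fail both assays. If I were choosing maturation parents, I'd keep it, test it and diversify its untouched loops on p8.

But this phage won't be improved, and its whole job is to give an ELISA signal. Binding too faint to do that can't change my choice. I'll screen under the class's ELISA conditions, with the usual target-free wells, and take the clone with the strongest reproducible, target-specific signal.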